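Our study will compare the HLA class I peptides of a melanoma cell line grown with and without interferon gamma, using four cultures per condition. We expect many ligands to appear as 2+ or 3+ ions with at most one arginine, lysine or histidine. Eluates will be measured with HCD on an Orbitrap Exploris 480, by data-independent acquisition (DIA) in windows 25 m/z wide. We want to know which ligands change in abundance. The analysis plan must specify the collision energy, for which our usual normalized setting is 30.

Peptide ions carrying more charges than they have Arg, Lys and His residues fragment best, as a group, at lower HCD energies on this instrument. Some peak in the mid-teens. That matters in sensitive targeted assays, where each precursor is isolated separately and can be given its own energy, found by sweeping a synthetic standard from 4 to 42.

This study will contain many such ions, but it acquires them in 25 m/z windows. Everything in a window is fragmented together, whatever its charge or composition, so individual optima could not be applied even if we knew them. Lowering the energy to suit some ligands would leave others poorly fragmented. A general-purpose energy is the right choice, and the work will proceed as follows.

1. We will set the normalized collision energy to 30 for all windows, and keep the window scheme, gradient and injection time settings identical for all eight samples.
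2. We will prepare eluates from equal cell numbers and inject them in random order, with a pooled sample at intervals to monitor drift.
3. We will search all runs together against a library appropriate to HLA ligands and to this energy, controlling the false discovery rate for identifications at 1%.
4. We will quantify each precursor from the same interference-free fragments in every run. A precursor fragmented away from its optimum is treated alike in both conditions, so its ratio remains meaningful where it is well detected.
5. We will compare log intensities between conditions with a moderated t-test and apply the Benjamini-Hochberg correction. Ligands seen in only one condition will be listed separately.
6. We will report fold changes with confidence intervals for the quantified ligands.

No synthetic standards will be ordered for energy tuning, and acquisition will go ahead at 30.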